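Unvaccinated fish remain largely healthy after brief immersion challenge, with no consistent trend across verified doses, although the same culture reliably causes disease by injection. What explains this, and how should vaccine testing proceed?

The likeliest explanation is that the bacterium isn't getting past intact skin and mucus during a brief exposure, so raising the dose is unlikely to help. Injection shows that it is virulent once inside, while the flat dose response suggests that entry is limiting, with occasional cases reflecting chance damage. Less likely, the water is too cool for natural infection or the bath salinity is harming the cells. Plate counts from the start and end of the bath will check survival.

Settle the entry route before the dose. With Photobacterium damselae subsp. piscicida in juvenile yellowtail kingfish, a 1 to 2 mm tail cut just before a two minute bath can make mortality rise with dose. Other hosts and isolates may differ.

With ethics approval, run one pilot at your highest practical dose, comparing the current bath, an aerated bath of one to several hours, and a bath after a standardised tail cut or light skin abrasion under anaesthesia. Use duplicate tanks of 10 to 15 fish at a temperature typical of outbreaks, with wounded uninfected controls and an injected group. Disease only after wounding points to the barrier, whereas success with the longer bath points to contact time. Choose the gentlest method that works, titrate it to affect 60 to 80% of controls, and repeat it before committing vaccinated fish. If you wound, treat vaccinates and controls identically with the operator blinded, and remember that you may miss protection acting at the skin.

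If neither works, stop adjusting the bath and test the vaccine by injection at a titrated dose. That is a sound first choice anyway for an injected vaccine, but can underestimate dip or oral vaccines because it bypasses mucosal immunity. Where natural entry matters, support the injection result with a field trial, or pilot cohabitation with injected shedders, though the same barrier may keep uninjured tankmates healthy.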